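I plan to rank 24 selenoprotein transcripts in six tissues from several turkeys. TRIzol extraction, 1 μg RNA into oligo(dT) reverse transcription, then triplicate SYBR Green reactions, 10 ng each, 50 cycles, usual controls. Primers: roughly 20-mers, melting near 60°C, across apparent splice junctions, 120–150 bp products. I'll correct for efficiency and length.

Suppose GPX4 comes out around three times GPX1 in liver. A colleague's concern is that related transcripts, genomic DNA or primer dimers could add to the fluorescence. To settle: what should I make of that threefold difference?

Let's ask how much stray fluorescence we would need. SYBR Green reports any double-stranded DNA, so your colleague's mechanisms are real. But to turn equal abundance into a threefold difference, about two thirds of the GPX4 signal would have to be spurious.

Could related transcripts or genomic DNA supply that? GPX1 and GPX4 are divergent enough that two gene-specific 20-mers should readily distinguish them. TRIzol can carry over some DNA, but junction-based primers disfavour its amplification. Even if an apparent junction were misplaced, 1% DNA contamination in 10 ng would be roughly a hundred genome copies, against probably thousands or more cDNA copies of a well-expressed liver transcript. The no-RT controls would reveal a substantial contribution.

Primer dimers may well appear by cycle 50, but we measure where each curve crosses threshold, probably around the twenties for these genes. A product emerging ten cycles later contributes almost nothing at that point, and the no-template controls and melt curves would show it. It matters more for the rarest transcripts in the ranking.

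We are also comparing two different assays, and threefold is about 1.6 cycles. Efficiency and product length are the main biases, and we are correcting both, with length worth at most 1.25-fold anyway. Oligo(dT) reverse transcription can still copy two messages somewhat unequally, which limits the precision of the ratio, but nothing here points to a bias large enough to erase it.

With the usual controls behaving, we should take the result at face value: GPX4 mRNA is more abundant than GPX1 mRNA in these turkeys' livers, by roughly threefold, and ranks above it. That describes transcript levels at their selenium intake, while protein and enzyme activity need not follow the same ratio.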